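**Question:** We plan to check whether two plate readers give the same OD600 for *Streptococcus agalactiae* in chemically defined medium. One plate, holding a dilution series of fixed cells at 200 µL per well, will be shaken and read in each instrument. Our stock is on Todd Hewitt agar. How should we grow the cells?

**Best answer:** Growth between readings would be the usual concern, but your cells are fixed.

A subtler issue is propagation under demanding conditions, which lets any variant that copes better displace the original. In base editor screens, for instance, the edited fraction can sink after about three weeks, possibly because cells with little editor activity outgrow the rest. Your medium can likewise enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights.

That misleads people who attribute the culture's behaviour to the wild type. You are comparing instruments, and both will see the very same cells, so mutants cannot create a disagreement between them.

Grow an ordinary overnight in defined medium, fix it, and dilute it across your working range. Include medium blanks, and plot one reader against the other.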